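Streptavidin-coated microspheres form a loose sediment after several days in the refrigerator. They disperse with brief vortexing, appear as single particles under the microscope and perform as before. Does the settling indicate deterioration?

No, settling is normal, and your beads sound fine. Microspheres are denser than their storage buffer, so those around a micrometre or larger commonly sink over days, and magnetic or silica beads do so much faster. Easy redispersion, single particles and unchanged performance are the checks that matter, and yours pass all three.

Just resuspend them fully before taking each aliquot, with a brief vortex or a few minutes on a rotator, and pipette promptly so that the concentration is consistent. Store the tube upright and tightly capped at 2 to 8 °C, with the beads covered by liquid. Keep it away from the back wall of the refrigerator, since freezing or drying can cause irreversible clumping. Wash only what you need for the day, so the stock stays in its preservative.

Real deterioration would show as clumps that survive mixing, signs of microbial growth or a drop in biotin binding. Unless one of those appears, keep using them as you are.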